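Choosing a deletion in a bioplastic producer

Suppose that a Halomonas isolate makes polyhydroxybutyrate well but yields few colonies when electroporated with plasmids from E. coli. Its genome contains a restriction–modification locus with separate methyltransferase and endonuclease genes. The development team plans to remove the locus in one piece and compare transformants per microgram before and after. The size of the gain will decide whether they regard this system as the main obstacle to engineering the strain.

The team should remove only the endonuclease gene. In some bacteria, a methyltransferase also silences a separate nuclease that attacks methylated DNA. Deleting the entire locus then removes one barrier while raising another, and a powerful restriction system can appear weak or absent. Whether this isolate behaves that way is unknown, so it makes sense to preserve its methylation.

Measure restriction as follows.

1. Construct the endonuclease deletion, leaving the methyltransferase expressed.
2. Purify the same plasmid from E. coli and from wild-type Halomonas. The E. coli preparation must contain unprotected recognition sites for the system.
3. Electroporate equal amounts of each preparation into wild type and mutant, using the isolate's usual pulse and recovery conditions. Repeat with independent preparations.
4. Calculate transformants per microgram and analyse the logarithms. Fold restriction is the mutant's efficiency divided by the wild type's, using E. coli plasmid. With wild-type-derived plasmid, that ratio should approach one.

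If the team still wants to rely on a whole-locus deletion, the mutant needs a functional test. Sequencing cannot replace this, since releasing a silenced gene requires no additional mutation. Transform the mutant with equal amounts of plasmid from itself, the wild type and E. coli, again using independent preparations.

When all three perform alike, the whole-locus comparison is probably adequate for that plasmid. When the mutant's own plasmid clearly outperforms the wild type's, suspect methylation-dependent restriction. When only E. coli plasmid performs badly, consider another restriction–modification system as well.

If a second barrier appears, express the methyltransferase in the mutant while growing competent cells, and prepare an empty-vector control alongside. If the enzyme represses the barrier, methylated plasmid will transform better, while the mutant's own plasmid will do well in both cultures.

Base the decision about this system's importance on the gain obtained by deleting the endonuclease alone.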